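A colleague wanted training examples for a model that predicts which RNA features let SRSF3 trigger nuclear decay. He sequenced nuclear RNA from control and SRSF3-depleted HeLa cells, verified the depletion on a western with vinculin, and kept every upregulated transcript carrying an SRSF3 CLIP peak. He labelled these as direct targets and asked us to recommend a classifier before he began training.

The labels need attention before the classifier does. In HeLa, SRSF3 knockdown brings down RBM7, ZCCHC8 and MTR4 as well. Together they form NEXT, which supplies substrates to the nuclear exosome. An ordinary NEXT substrate that happens to carry a CLIP peak would pass his filter, so the model could learn what makes an RNA depend on NEXT and credit it to SRSF3.

He should return to the matching lysates and probe for all three subunits, with SRSF3, RRP40 and vinculin, against a dilution series of the control. Normal read counts for these genes offer little reassurance, because MTR4 protein can decline without its message changing.

He should also examine known NEXT substrates, such as promoter upstream transcripts, using RRP40 depletion as a positive control. A rise after SRSF3 knockdown would suggest broadly weakened decay.

If the subunits are reduced, or cannot be checked, the set should be relabelled as bound transcripts that respond directly or indirectly. Stronger labels need evidence gathered with NEXT intact, such as decay of binding-site mutants in undepleted cells, with nuclear and cytoplasmic RNA tracked to catch altered export.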